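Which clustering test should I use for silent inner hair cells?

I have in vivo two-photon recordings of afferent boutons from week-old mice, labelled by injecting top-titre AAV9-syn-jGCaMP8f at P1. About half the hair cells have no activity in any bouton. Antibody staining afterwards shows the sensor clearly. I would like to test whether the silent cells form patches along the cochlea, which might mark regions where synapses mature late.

First establish that those cells are silent, because your map may show where the virus expressed poorly. Boutons are so small that a modest amount of sensor yields few photons, and weaker transients vanish into noise. This labelling can leave about half of normal hair cells looking inactive and lower event rates roughly tenfold.

Staining shows that protein is present without showing that it was bright enough during imaging. Restricting the analysis to labelled boutons will not retrieve their missed events either.

Collect the map again using NeuroD1-Cre with Cre-dependent GCaMP6f, or Snap25-GCaMP6s. Adequate expression matters more here than sensor generation. Image every field for the same duration, at least five minutes, and include pillar and modiolar boutons. If quiet cells remain, count adjacent quiet pairs and compare that number with counts obtained by shuffling cell labels within each field.

Low expression has not been isolated as the cause, so see whether your present patches coincide with dim or noisy boutons. Even in transgenics, describe such cells as having no detected activity.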